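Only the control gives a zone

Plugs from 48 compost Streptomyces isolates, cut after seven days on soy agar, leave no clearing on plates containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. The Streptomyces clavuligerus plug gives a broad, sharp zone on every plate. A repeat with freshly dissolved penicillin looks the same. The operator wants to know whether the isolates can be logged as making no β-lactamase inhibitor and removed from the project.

The usual response is to trust the negatives because the control worked twice, but that control shows only that a strong producer can be detected. Weak producers can remain invisible at 6 µg/mL, probably because the enzyme they leave uninhibited is enough to protect the lawn. With more penicillin, the same partial inhibition can stop growth. Repeating the low dose simply repeats the blind spot, so the main remedy is to change the dose.

1. Prepare three 100 mL portions of seeded agar. Add 0, 10 or 100 µL of 60 mg/mL penicillin G to obtain 0, 6 and 60 µg/mL.

2. Test every isolate on all three, using plugs cut on day 7 or 8. Add younger and older cultures if possible, since activity can be transient. Include sterile plugs and, if you have one, a known weak producer.

3. After incubation, verify that the 60 µg/mL lawn is confluent and that sterile plugs leave it intact. If it is thin, titrate penicillin and use the highest dose that supports even growth.

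4. Read each isolate across the set. Penicillin-dependent zones at both doses mark a candidate, and a zone at 60 alone suggests a weaker or less plentiful inhibitor. A zone without penicillin indicates an antibiotic, which could conceal an inhibitor as well.

5. Confirm candidates by testing whether methanol extracts block nitrocefin hydrolysis by cell-free indicator extract, with a solvent control. Establish whether clavulanic acid is present separately, by HPLC of imidazole-derivatized aqueous extracts.

6. Log isolates that remain blank as "not detected," giving the medium, ages and doses.

The 60 µg/mL dose is a starting point with narrow supporting evidence, and how often the low dose misses producers is unknown. Your matched plates will show whether it missed any that the higher dose can detect in this collection.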